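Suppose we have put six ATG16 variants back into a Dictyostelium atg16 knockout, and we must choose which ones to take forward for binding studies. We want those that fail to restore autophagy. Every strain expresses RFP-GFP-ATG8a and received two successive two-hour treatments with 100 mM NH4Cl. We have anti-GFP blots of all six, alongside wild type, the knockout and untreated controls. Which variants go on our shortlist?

Your shortlist depends on which band you call the product. Many of you will look for free GFP at 27 kDa. But in these cells the reporter can lose ATG8a while its two fluorophores stay joined, giving a product of about 54 kDa and no detectable free GFP. Score 27 kDa, and a variant that rescues perfectly could look just like the knockout.

So start with your controls, and examine everything from 20 to 100 kDa. Look for a 54 kDa band that reacts with both GFP and RFP antibodies and weakens in the knockout. Then subtract background on the anti-GFP blot and divide that band by the sum of itself and the 70 kDa full-length reporter. Shortlist the variants whose fractions stay near the knockout's, which need not be zero. You are ranking identically treated strains here, without measuring an absolute rate.

This pattern is known from one construct under one treatment, so do inspect 27 kDa. If free GFP appears and depends on autophagy, add it to both the top and bottom of your fraction.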